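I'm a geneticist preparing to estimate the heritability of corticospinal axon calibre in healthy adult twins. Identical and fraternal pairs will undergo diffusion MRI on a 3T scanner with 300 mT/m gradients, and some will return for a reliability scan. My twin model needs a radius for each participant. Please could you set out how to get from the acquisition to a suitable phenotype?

Your key decision is to derive the phenotype in two ways. Spherical-mean and spherical-variance radii should be identical under the single-cylinder model. In healthy corticospinal tracts, the former is typically about 10% greater, even though each repeats to around 5%. Reliability scans cannot expose that, and a twin model cannot tell axon size from stable model error.

First, collect 120 directions at b₁ = 6 ms/µm² and 240 at b₂ = 30 ms/µm², with Δ = 30 ms and δ = 15 ms. Add lower shells and estimate intracellular parallel diffusivity, Dₐ, from those up to b₁.

Next, fit sixth-order spherical harmonics using a Rician likelihood. Average the order-zero and order-two coefficient norms within coherent segments with high signal-to-noise ratio. Individual voxels are too noisy, and crossing fibres destroy the variance signal.

For each shell, form two quantities:

Mean route: y = (order-zero norm) × √b

Variance route: y = (order-two norm) × b^1.5/(2bDₐ − 3)

For each route, calculate D⊥ = ln(y₁/y₂)/(b₂ − b₁). Obtain the radius from r⁴ = (48/7)δ(Δ − δ/3)D₀D⊥, setting D₀ to 2.5 µm²/ms.

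Now compare routes using paired tests and Lin's concordance, allowing for relatedness by resampling whole families.

Before interpreting a difference, analyse pure-cylinder simulations matched to your protocol and noise, and sweep Dₐ from 2.0 to 2.6 µm²/ms in the real data. Refine the acquisition or fit if you miss the simulated radius or the sweep removes the difference. If neither happens, the model is the likely problem.

Keeping only the variance route would not settle matters. Noise biases it more, and its cancellation of somas in simulations does not stop astrocytes and oligodendrocytes from raising both radii.

Agreement would let you continue, though it would not demonstrate an exclusively axonal trait. If disagreement persists, fit the twin model to each measure and report two heritabilities of effective MR radius, crediting neither specifically to axons or glia.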